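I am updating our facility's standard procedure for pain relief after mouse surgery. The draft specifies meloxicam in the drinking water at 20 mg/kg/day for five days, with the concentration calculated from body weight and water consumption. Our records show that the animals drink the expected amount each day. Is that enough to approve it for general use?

Replace this regimen with another drug or route, in consultation with your veterinarian. Mice drink mostly after dark, and meloxicam's half-life in them is around 2.3 hours. Calculate what survives a break in drinking as 0.5^(hours ÷ 2.3), which is about a sixth after six hours. Correct daily consumption thus still allows daytime levels below the estimated therapeutic range, although lost pain relief remains unproven. This course can also cause gut damage and severe illness, particularly in females. Consider carprofen, checking its efficacy and its plasma levels just before lights-off.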